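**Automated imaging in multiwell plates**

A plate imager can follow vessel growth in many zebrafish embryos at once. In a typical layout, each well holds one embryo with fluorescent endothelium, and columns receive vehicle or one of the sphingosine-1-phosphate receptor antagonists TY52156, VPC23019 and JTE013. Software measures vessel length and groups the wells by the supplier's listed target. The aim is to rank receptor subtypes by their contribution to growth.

The listed targets are mammalian, and grouping by them can misassign zebrafish effects. In embryo water, TY52156 (100 µM) selectively inhibits S1pr1 despite its S1PR3 label. VPC23019 (50 µM) apparently inhibits S1pr1, S1pr2, S1pr3a and S1pr5a, while JTE013 (50 µM) leaves S1pr2 overexpression uncorrected. Because the evidence is limited, establish targets before annotating plates. Inject each zebrafish receptor's mRNA separately into one-cell embryos, apply drug or vehicle from 5.5 to 24 hours post fertilization, and compare the fractions affected. Assign a drug to one subtype only when it rescues that subtype's phenotype alone.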